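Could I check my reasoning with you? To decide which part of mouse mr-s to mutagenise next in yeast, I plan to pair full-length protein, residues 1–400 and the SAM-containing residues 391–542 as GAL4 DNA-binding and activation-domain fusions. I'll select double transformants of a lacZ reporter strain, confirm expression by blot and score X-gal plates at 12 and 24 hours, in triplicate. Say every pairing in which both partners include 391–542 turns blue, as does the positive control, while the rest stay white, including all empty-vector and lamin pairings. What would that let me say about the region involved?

I'll start with what separates the blue pairings from the white ones, besides residues 391–542. A fragment might activate transcription alone or stick to GAL4, but that would turn its empty-vector or lamin pairings blue. The host, reporter and fusion domains are shared, so their contributions should cancel. Expression needn't cancel, but the blot covers that. Residues 1–400 could still be misfolded or poorly imported, which makes their negative result softer than the positives, although GAL4 fusions carry nuclear localization signals.

Could the whole pattern be peculiar to an indirect reporter in yeast? I'd need a yeast protein to bridge the fusions, or nonspecific aggregation, acting on both the full-length protein and the fragment while sparing lamin. That is possible, but SAM domains commonly fold independently and bind one another, so ordinary self-association is much likelier. Mammalian cells might regulate that binding differently, but this has little bearing on which region to mutagenise in the same yeast assay.

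I'd conclude that residues 391–542 are sufficient for self-association in yeast, and that the full-length protein needs sequence beyond residue 400 to give a detectable interaction. That justifies mutagenising this region next. I'd start with conserved residues on the predicted mid-loop and end-helix surfaces of the SAM domain, remembering that the fragment also contains flanking sequence. I'd blot each mutant and test it against both itself and wild type, because a head-to-tail interaction can survive with a wild-type partner when only one surface is damaged.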